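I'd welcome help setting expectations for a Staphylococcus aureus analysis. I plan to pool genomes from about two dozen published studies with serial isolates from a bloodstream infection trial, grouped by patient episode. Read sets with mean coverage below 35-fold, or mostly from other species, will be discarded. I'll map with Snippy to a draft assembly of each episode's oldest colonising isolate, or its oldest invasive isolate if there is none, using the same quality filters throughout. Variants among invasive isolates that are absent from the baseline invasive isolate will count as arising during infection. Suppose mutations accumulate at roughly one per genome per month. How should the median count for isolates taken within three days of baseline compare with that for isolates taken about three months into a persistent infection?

A bacterium reaching the bloodstream has usually just passed through a narrow bottleneck, so its neighbours are close relatives. Over three days of neutrophil attack and antibiotics, its lineage gains about 0.1 mutation at the stated rate. Over three months on a valve, device or bone, it gains about three. Growth in the culture bottle and on plates adds only a few days for either group, and freezing adds essentially nothing. Its physiology changes during these transfers, but its sequence still records its history in the patient.

It could have shared that patient with an unrelated strain, which would contribute hundreds to tens of thousands of apparent mutations. However, S. aureus bacteraemia is usually clonal, and such pairs would have to approach half of a group to dominate its median. They should appear as conspicuous outliers, identifiable by sequence type and genomic distance.

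A subtler possibility is that the sampled cell and the baseline cell were cousins that diverged before the first culture. That can add a variant or two without any elapsed sampling time, but it affects both groups and is unlikely to erase three months of accumulation. Similarly, a variant missed in the baseline reads can look new later. With good coverage and a closely related reference from the same patient, this should be uncommon. It mainly merits checking where the colonising reference proves to be a different strain.

The median should therefore be about zero, perhaps one, within three days, and roughly three, perhaps four, at three months. Under a simple Poisson model, about 90% of early isolates would have no new mutation, while most late isolates would have one to six. The expected result is a clear but modest rise of about three variants, with overlapping distributions, best expressed as a difference because the early median may be zero.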